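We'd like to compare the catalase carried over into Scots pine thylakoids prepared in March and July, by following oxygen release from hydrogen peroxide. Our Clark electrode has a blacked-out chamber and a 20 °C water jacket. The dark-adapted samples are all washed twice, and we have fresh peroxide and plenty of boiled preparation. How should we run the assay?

Peroxide can decompose without any enzyme, but your boiled material gives you the blank for that.

Reading a product's accumulation is risky if the sample can remove it too, particularly when groups differ in removal. Pine thylakoids do this in photosystem II assays, where uptake in air shortens the summer rise and reverses the early-spring one.

That uptake needs both oxygen and light, however. Your samples are dark-adapted and the chamber is blacked out, while catalase needs no illumination. The reaction that spoils those assays has nothing to drive it here.

Go ahead in ordinary air-saturated buffer. Calibrate at 20 °C, add the sample, close without bubbles and record a baseline. Inject the same peroxide dose each time and take the initial slope, using little enough sample to keep it linear. Subtract the baseline and the boiled-sample rate, and compare seasons per amount of preparation.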